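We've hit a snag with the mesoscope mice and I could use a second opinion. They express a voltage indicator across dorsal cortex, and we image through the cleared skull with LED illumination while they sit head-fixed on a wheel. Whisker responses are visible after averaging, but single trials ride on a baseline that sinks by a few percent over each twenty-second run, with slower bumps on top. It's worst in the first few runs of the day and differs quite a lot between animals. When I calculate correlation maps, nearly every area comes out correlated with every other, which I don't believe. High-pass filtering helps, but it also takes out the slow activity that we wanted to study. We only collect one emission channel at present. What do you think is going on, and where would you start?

I suspect bleaching causes the sinking baseline, while haemodynamics cause the bumps and much of the correlation. Haemoglobin absorption can easily outweigh voltage signals, particularly in green, and any shared drift makes areas correlate. LED warm-up could also explain the bad early runs. Some shared activity is real, though, since movement and arousal engage most of cortex.

Start by running your protocol on a fluorescent slide from a cold start. If that drifts, warm the LED for 15 to 20 minutes behind a shutter. Then, in existing data, fit a gentle bleaching curve per pixel across runs and compare the residuals with wheel speed. Vessel-shaped patterns lagging running by a second or so suggest blood, whereas instantaneous changes at edges suggest motion and need registration. More habituation helps if the mice are restless early on.

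The most useful upgrade is a reference measurement, because filtering cannot separate slow voltage from blood signals. For a green indicator, interleave reflectance frames at about 530 nm on the same camera, ideally adding 630 nm if your filters allow, and regress them out pixelwise. Check that the fast whisker response survives. A voltage-insensitive fluorescent mouse will show how much artefact remains.

Meanwhile, compare correlations during still periods, with and without global signal regression, remembering that it can create negative correlations. Hold off interpreting the slow activity until you have that reference.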